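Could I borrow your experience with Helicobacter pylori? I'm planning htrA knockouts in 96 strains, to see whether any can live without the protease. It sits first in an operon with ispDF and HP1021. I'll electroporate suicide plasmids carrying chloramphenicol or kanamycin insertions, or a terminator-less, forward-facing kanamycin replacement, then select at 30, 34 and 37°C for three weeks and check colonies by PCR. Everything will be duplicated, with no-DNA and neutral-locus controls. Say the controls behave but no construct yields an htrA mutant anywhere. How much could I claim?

My first thought is the operon. IspDF supplies isoprenoid precursors, so an insertion that shut off downstream transcription could kill the cell even if HtrA were dispensable. With only the ordinary insertion cassettes, I would take that seriously. But the terminator-less, forward-facing replacement is designed to let transcription continue into ispDF and HP1021. For polarity to explain everything, that construct would also have to reduce expression below a viable level in every transformable strain. I think that unlikely, provided the deletion preserves the ispDF ribosome-binding site and start.

Next I wonder whether mutants could be viable but never recovered. H. pylori strains differ greatly in transformability and restriction barriers, but the neutral-locus controls address that, as long as the htrA homology arms suit these diverse strains. Losing a protein quality-control factor could also cause heat sensitivity or slow growth, yet selection down to 30°C for three weeks gives such mutants a fair chance. What I can't exclude is survival that needs a rare second mutation, since transformation and suppression would have to coincide. That limits the wording without undermining the result.

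Finally, I notice that a knockout removes the whole protein. HtrA is a chaperone as well as a protease, so this experiment cannot tell me which activity the cell needs.

I would claim strong evidence that htrA is essential under these culture conditions across the tested panel, with no strain found to tolerate its loss. I would report the control transformation yields and stop short of saying that no H. pylori could ever live without it. To make the assignment formal, I would show in a few strains that the same replacement succeeds when a second htrA copy is supplied elsewhere, and I expect it would. A catalytic serine-to-alanine allele would then test whether proteolysis itself is required.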